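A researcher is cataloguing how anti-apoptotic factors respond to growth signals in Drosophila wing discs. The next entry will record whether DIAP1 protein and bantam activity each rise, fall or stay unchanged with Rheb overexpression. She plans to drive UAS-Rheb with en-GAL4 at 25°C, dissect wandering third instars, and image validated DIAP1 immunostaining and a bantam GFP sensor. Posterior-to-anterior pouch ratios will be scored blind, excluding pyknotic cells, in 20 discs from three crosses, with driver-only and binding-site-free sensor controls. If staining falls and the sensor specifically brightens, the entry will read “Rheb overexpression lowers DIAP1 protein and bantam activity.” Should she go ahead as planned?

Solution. Start with what the entry claims. It records the direction of two readouts after Rheb overexpression, without proposing a mechanism. The bantam sensor is repressed by the microRNA, so brighter GFP correctly indicates lower activity. What remains is whether anything could produce the specified pattern while making the sentence false.

First, consider the duration. Because en-GAL4 acts from embryogenesis, the posterior compartment will have experienced days of elevated TOR signalling by dissection. Crowding or other feedback could dampen Yorkie, which drives both diap1 and bantam, so the late response might differ from the initial one. That would matter for a claim of direct regulation. However, a decrease reached through feedback is still a decrease caused by Rheb overexpression, and a time course would answer a different question.

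Next, consider growth itself. Rheb enlarges cells and promotes translation, so GFP could accumulate regardless of bantam. The sensor lacking binding sites experiences the same effects, and the requirement for specific brightening deals with this. Larger cells could also dilute DIAP1, but lower concentration is a reasonable meaning of lower protein in a staining catalogue. Dying cells lose DIAP1 and could depress the average, but pyknotic cells are excluded, and scattered cells earlier in apoptosis are unlikely to shift a whole compartment much.

Finally, consider the denominator. Anterior cells can adjust their growth in response to their neighbours, so they are not a perfectly inert reference. To mimic the predicted result, though, they would have to raise both DIAP1 and bantam activity across much of the pouch. Local boundary effects would be diluted in that measurement, and a broad change should be apparent beside the driver-only discs, which also establish any natural asymmetry. Blind scoring across three crosses makes a chance pattern less likely.

She should go ahead as planned. The controls match the modest claim, and if staining falls while the sensor specifically brightens, she can enter the proposed sentence with good confidence.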